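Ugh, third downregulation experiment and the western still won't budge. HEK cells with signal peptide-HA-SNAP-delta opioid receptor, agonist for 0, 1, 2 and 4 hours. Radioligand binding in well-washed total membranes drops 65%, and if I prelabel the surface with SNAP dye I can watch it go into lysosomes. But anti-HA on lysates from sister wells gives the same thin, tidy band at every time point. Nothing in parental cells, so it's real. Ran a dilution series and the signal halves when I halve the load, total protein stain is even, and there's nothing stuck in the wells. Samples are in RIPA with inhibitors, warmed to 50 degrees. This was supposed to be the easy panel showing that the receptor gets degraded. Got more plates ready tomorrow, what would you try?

My bet is that your band is the immature ER form, and anti-HA is missing the mature pool that gets degraded. With HA just behind a signal peptide, this can happen even on a denaturing blot. Mature delta receptor is heavily glycosylated and runs as a broad smear. A thin, tidy band fits the precursor, which is plentiful in HEK cells and wouldn't follow surface receptor into lysosomes.

Your construct and antibody may be unaffected, so before using the new plates, blot your existing lysates with anti-SNAP and anti-HA side by side. Take a long exposure of the uncropped blots and look around 75 to 100 kDa for an anti-SNAP smear that fades with agonist. Also digest some lysate with Endo H and, separately, PNGase F, denaturing at 37 to 50 °C instead of boiling. If Endo H shifts the HA band as far as PNGase F does, it's the precursor. PNGase F may collapse a faint smear into something measurable, though it can then overlap the precursor and may not restore HA detection.

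Tomorrow, include a well treated overnight with about 6 µM tunicamycin, which should shift anti-SNAP signal from the mature smear to a faster band. For total receptor, sum the mature and immature anti-SNAP signals and normalize to your protein stain.

I'd also read the surface pool directly in a gel. Label with about 1 µM cell-impermeant SNAP dye, ideally far-red, for 30 minutes, wash, and run your time course with matched vehicle wells. Lyse as usual and scan the wet gel for fluorescence, since the covalent label survives SDS-PAGE. I'd expect a broad band above your HA band that fades with agonist, perhaps with smaller labeled fragments appearing. Include a four-hour agonist well with 100 nM bafilomycin A1, added 30 to 60 minutes beforehand. Rescue would show that the loss is lysosomal, and that's your panel.

Then transfer that same gel and probe with anti-SNAP. If the smear stays in the gel, use a longer wet transfer with 10% methanol.

Should your HA band resist both enzymes, check its size. It could be unglycosylated full-length receptor, or the tightly folded SNAP domain persisting as a tagged fragment around 20 to 30 kDa. If you lack a fluorescence scanner, biotinylate the surface before agonist, pull down with streptavidin, and blot with anti-SNAP.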